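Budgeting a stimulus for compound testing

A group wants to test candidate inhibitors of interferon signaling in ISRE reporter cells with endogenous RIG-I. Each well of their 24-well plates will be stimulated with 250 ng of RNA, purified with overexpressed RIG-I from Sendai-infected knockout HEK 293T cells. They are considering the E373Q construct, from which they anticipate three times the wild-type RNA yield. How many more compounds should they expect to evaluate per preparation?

They should expect to evaluate none with that material. E373Q supplies enough RNA for about three times as many wells, but at this dose those wells stay near background, leaving no induction for a compound to inhibit. Even budgeting for one-third of the usual signal is too optimistic. The mutant probably carries host RNA in place of viral RNA, though diminished infection or dilution could also underlie the loss.

RNA recovered with wild-type RIG-I clearly stimulates. The group should use that construct, define baseline with a GFP pulldown, and calculate the available wells as wild-type yield divided by 250 ng.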